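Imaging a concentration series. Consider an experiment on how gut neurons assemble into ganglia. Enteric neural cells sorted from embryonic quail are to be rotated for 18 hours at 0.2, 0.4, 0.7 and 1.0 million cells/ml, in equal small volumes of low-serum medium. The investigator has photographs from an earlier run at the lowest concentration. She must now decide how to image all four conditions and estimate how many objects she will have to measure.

She should plan for similar diameters in the two dilute cultures, smaller aggregates at 0.7 million and the smallest at 1.0 million. Reasoning from collision frequency predicts larger aggregates, while reasoning from self-limiting growth predicts unchanged ones. Both lead to too little magnification and too low a count. A weakly adhesive outer layer of crest cells does restrict growth, but it does not ensure that every aggregate reaches the same size.

The first step is a pilot at 0.2 and 1.0 million, because the evidence comes from a single laboratory and the size of the decline must be found locally. Set concentrations after the cells recover from sorting. Use one sorted fraction, speed and harvest time, as each can influence diameter.

Next, estimate abundance. Proliferation is negligible, so with equal packing,

N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³),

where N is aggregate number, C is starting concentration, f is the fraction of cells incorporated and d is diameter. Supposing equal incorporation and diameters 15% smaller, fivefold input would give 5/0.85³, or about eight times the number.

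Select the optics on the most concentrated culture, beginning with 20× phase contrast. Select the number of fields on the most dilute, aiming for at least 50 aggregates. If it offered four per field, thirteen fields would be needed.

To measure diameters, leave the culture to settle for five minutes, pipette the lowest 20 µl into a non-adhesive dish and swirl to gather the aggregates. Such fields misrepresent abundance, so obtain totals by tiling the complete sample. Define acceptable objects in advance and list small or loose clusters separately, since dropping them can conceal the decline.

Finally, confirm the pattern in independent preparations. Smaller aggregates without a disproportionate gain in number should prompt a search for cells that died or remained unattached.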